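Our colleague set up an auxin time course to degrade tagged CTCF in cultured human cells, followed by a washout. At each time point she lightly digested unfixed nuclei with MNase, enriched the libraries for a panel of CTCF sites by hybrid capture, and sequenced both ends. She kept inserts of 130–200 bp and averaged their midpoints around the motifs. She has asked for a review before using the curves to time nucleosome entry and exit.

The size filter needs changing first. Capture enriches the same fragments that digestion produced, and occupied CTCF sites can release pieces of roughly 122–137 bp, some longer. Her curves may thus combine departing CTCF with arriving nucleosomes, letting one change conceal the other.

She should rebuild the flanking profiles from linker-bearing 162–188 bp inserts and give 122–137 bp its own curve. The intervening class stays out, 147 bp included. Because findings differ among labs, she should graph insert size against distance from the motif in untreated cells, then place the lower nucleosome cutoff beyond the central cloud.

With digestion matched and cutoffs fixed throughout the series, she can tally midpoints every 10 bp, apply three-bin smoothing and scale to each profile's mean. This measures positioning rather than absolute occupancy. Untreated cells should show a short-fragment peak within a gap between long-fragment arrays.

That peak could include fragile nucleosomes, which H3 ChIP would suggest if central signal weakened between light and heavier digests. She needs that control, plus CTCF ChIP at each time point, before labelling any change as CTCF loss or return.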